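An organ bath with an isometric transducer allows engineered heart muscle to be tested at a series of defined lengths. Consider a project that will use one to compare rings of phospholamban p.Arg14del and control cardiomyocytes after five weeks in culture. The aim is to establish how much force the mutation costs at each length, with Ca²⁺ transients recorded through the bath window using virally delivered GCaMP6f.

Most people would begin by transducing every ring. However, in post-mounted tissues of one genetic background, weeks of GCaMP6f strengthen this mutant and lower several stress markers, so labelled rings may also understate the disease.

Treat the sensor as an intervention. Divide each batch of both genotypes into transduced and untransduced rings, and test them on the same apparatus at matched age, length, pacing and bath Ca²⁺. Use the transduced rings for transients, stating that they express the sensor. Report the deficit, 1 − (mean mutant force / mean control force), from the untransduced rings.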